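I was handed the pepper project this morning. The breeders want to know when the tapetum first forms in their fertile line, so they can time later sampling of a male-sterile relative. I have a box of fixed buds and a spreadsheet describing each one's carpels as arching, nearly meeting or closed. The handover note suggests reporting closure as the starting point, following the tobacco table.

What catches my eye is that every entry describes carpels, while the question concerns anthers. Even in tobacco, closure is slow enough that the inner tapetum precedes it by around two days under short days. I could be telling the breeders to sample too late.

I can't assume that gap for pepper, so I'll section these buds and record fusion, inner tapetum, outer tapetum and pistil length for each. Ordering them by length will show where each layer begins. I'll report those lengths, and abandon open carpels as a guide if they straddle tapetum formation.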